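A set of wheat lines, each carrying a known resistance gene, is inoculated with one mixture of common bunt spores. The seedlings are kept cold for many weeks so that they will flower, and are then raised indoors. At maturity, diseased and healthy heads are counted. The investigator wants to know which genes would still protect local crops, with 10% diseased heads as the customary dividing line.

A head becomes bunted when the fungus outgrows the plant's defenses, and growing conditions influence both. Incidence therefore reflects gene, spores and environment together. Long, steady chilling followed by indoor growth can raise it, by different amounts for different genes. It follows that exceeding 10% indoors does not establish exceeding 10% outdoors, and no common multiplier converts between them.

To judge field protection, sow inoculated seed outside in replicated autumn plots for at least two seasons. Compute 100 × bunted heads / total heads, and reject genes only for repeated field values above 10%. Indoor-only failures remain unconfirmed.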